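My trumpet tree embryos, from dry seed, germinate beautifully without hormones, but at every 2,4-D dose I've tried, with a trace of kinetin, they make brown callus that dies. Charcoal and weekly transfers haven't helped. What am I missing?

My best bet is that 2,4-D itself is the problem, or too little cytokinin to support the tissue. Good germination shows that your seed, sterilisation and basal medium are sound, and the failure of charcoal and weekly transfers suggests that the browning follows cell injury. Charcoal also binds hormones, so leave it out for now. I'd switch to MS with 1.5 mg/L BA and 0.2 mg/L NAA, in darkness at about 25°C. Mature Catalpa bungei embryos brown like yours on 2,4-D with little cytokinin, but make viable green callus when BA dominates. Trumpet tree can mean several species, so yours may differ.

Keep the green, compact callus, which can become embryogenic later. For Catalpa, move it into light on DKW with 2 mg/L BA, 1 mg/L zeatin and 0.1 mg/L NAA, then, once yellow-green, to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

The next suspect is the explant. A dry embryo meets the auxin while it is still rehydrating and repairing its membranes. Since yours germinate so well, grow them without hormones for two to three weeks, then use 5 to 10 mm hypocotyl and cotyledon pieces. Seedlings also give you several explants per seed.

The third possibility is that exposure is too long, because weekly transfers keep renewing the 2,4-D. If the callus starts out cream and only browns later, give it 7 to 14 days on 0.5 to 1 mg/L, then move it to hormone-free medium or low BA.

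You can separate these in one run. Put both embryos and seedling pieces on continuous 2,4-D, a ten-day 2,4-D pulse, and the BA and NAA medium, with 15 to 20 explants per group, and score green, yellow and brown callus separately after a month. Survival only on BA and NAA implicates the hormones, survival after the pulse implicates duration, and better seedling results throughout implicate the explant. If everything browns, try 0.5 to 2 mg/L picloram on half-strength MS with 0.5 g/L PVP, or immature embryos when they are in season.

Before discarding brown callus, keep some on hormone-free medium for six to eight weeks, since woody species sometimes produce pale embryogenic nodules from tissue that looks dead. And if you only need more plants, you can skip callus and multiply seedling nodes on about 1 mg/L BA.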